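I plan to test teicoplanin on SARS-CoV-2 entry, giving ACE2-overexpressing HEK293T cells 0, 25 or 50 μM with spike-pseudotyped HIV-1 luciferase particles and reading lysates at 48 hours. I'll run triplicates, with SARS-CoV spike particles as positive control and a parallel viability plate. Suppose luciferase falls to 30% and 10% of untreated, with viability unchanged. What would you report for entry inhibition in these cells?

My first thought is that luciferase appears only after entry, reverse transcription, integration and expression, so a block at any of these steps would lower it. The SARS-CoV particles share the vector and cannot separate them. Could teicoplanin be acting on the HIV-1 machinery? It would need to inhibit it by up to tenfold, yet it is a bulky glycopeptide with poor access to the cytosol. It reaches endosomes much more readily, where it is understood to interfere with cathepsin L-dependent spike activation. Since these cells have little TMPRSS2 and rely on that route, I find an entry block much likelier. VSV-G particles on the same backbone would be a simple confirmation.

I also wonder about cell loss, but that would have to be substantial to explain these drops, and viability is unchanged.

I would report that teicoplanin inhibits SARS-CoV-2 spike-pseudotyped entry into ACE2-overexpressing HEK293T cells by about 70% at 25 μM and 90% at 50 μM, as measured by luciferase, without detectable toxicity. The half-maximal concentration appears to be below 25 μM, though fitting it would need lower doses. I would keep the claim to these cells, because TMPRSS2-expressing airway cells can bypass the endosomal route.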